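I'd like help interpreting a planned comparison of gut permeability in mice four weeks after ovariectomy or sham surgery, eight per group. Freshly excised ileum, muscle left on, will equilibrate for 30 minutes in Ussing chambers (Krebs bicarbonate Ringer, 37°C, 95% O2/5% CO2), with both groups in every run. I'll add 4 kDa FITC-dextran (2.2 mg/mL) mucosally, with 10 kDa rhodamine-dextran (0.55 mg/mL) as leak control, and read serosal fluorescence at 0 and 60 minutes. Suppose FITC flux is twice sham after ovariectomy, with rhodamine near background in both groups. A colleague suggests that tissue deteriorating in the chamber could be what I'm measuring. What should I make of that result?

Excised ileum does deteriorate, and leaving the muscle on limits oxygen delivery to the mucosa. However, mouse ileum is thin, and 90 minutes in warm, oxygenated Ringer is within its usual working life. To produce a twofold difference, deterioration would also have to be substantially worse in the ovariectomy tissue. With both groups in every run, shared damage would tend to raise both fluxes and shrink the ratio.

The rhodamine result addresses the point more directly. Denuded epithelium, tears or a damaged edge would pass both dextrans. Increased 4 kDa flux with little 10 kDa passage instead suggests a barrier that still discriminates by size.

That control could conceivably be too insensitive, since rhodamine-dextran is supplied at a quarter of the mass concentration. Through an open hole, it should diffuse at roughly 70 percent of the smaller dextran's rate, giving roughly a sixth as much serosal mass as the FITC-dextran crossing that hole. This should be visible unless the FITC signal is itself near the detection limit, which the standard curves will show. Subtler damage, confined to one group and sparing size selectivity, remains possible, but nothing here points to it.

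The result is best read as a roughly twofold increase in ileal paracellular permeability to 4 kDa dextran four weeks after ovariectomy, with chamber deterioration an unlikely explanation. It should be reported as ex vivo ileal permeability, with the rhodamine data alongside as evidence of tissue integrity.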